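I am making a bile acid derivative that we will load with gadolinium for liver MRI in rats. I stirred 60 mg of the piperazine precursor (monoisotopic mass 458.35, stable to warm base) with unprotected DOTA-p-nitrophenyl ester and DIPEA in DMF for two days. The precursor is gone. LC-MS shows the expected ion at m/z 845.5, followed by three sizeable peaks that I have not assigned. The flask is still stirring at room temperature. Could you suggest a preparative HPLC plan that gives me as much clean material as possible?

Keep the mixture in its flask for now, because those later peaks may be recoverable product. This reagent can give conjugate carrying one to three extra p-nitrophenyl groups on the chelator, presumably as esters of its remaining acids. Even a perfect separation would send that material to waste, whereas heating converts it into the compound you want.

1. Search your existing data for M = amine + 386.18 + 121.02n, with n from 0 to 3. Your adducts would appear at m/z 966.6, 1087.6 and 1208.6, or doubly charged at 483.8, 544.3 and 604.8. If they are absent, go to step 5.
2. If they are present, stir the reaction mixture at 70 °C for 3 hours. Do this before evaporating or adding acid, since removing the base should slow cleavage.
3. Cool a sample and rerun the LC-MS. Look for the adducts to vanish while the 845.5 peak grows. Free p-nitrophenol is a poor guide, because excess reagent releases it too.
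4. If adducts remain, keep heating and check hourly, stopping if degradation appears. A little water might help a very dry mixture, but that is untested, so try it on an aliquot.
5. Cool, remove the solvent and purify on C18 in water/acetonitrile with 0.1% TFA. Follow your conjugate by mass, and locate p-nitrophenol at 317 nm.
6. Pool fractions that are at least 95% pure and free of adducts and metal complexes. Freeze-dry them before loading gadolinium.

The time and temperature are working conditions and may not be optimal. The gain is not well established either, so estimate it from your own samples before and after heating. Bear in mind that nitrophenyl groups absorb UV light, which makes the adducts look more abundant than they are.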